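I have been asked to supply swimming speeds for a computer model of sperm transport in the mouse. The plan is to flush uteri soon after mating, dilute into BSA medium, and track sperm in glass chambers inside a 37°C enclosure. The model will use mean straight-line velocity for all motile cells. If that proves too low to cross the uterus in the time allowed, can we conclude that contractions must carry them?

Chilling is the obvious worry with slow sperm, but the enclosure takes care of that.

What concerns me more is treating movement beside an artificial wall as a property of the cell. Anything fastened to the wall can thrash enough to count as motile while going nowhere. The mean then shrinks in proportion to the share that is fastened. If even half my sperm stayed put throughout, I would hand the modellers half the true speed, and they might credit contractions with making up a shortfall that my slide had created.

I can't count on the BSA here. It works for epididymal sperm, but roughly three in four freshly ejaculated mouse sperm stick to glass by their heads regardless, continuously or on and off. Gland secretions probably change their surface. Simply deleting those tracks would leave a minority that may be unrepresentative.

I will coat both glass faces with 0.5–1% agarose, dry it, assemble with 100 µm spacers and rehydrate with warm medium. Then I'll divide a fresh flush between coated and plain chambers. If attachment falls to about a tenth or less and the tails beat as before, I'll send the model speeds from the free tracks.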